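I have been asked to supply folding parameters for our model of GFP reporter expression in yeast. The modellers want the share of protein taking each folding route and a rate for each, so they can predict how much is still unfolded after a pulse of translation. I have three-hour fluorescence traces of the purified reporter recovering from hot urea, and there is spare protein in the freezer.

Before exporting anything, I need to check for maturation. Purified stocks can apparently contain immature protein, which typically supplies 10–20% of recovery at around 0.02 min⁻¹ for GFP. Entering that as folding would give the model a false, long-lived unfolded pool. I will fit three rising exponentials with free rates. Separately, I will denature spare protein with 5 mM dithionite, dilute into aerated buffer without it, and fit the reoxidation rate. If my slowest rate matches, the modellers get only k1 and k2, weighted by A1/(A1 + A2) and A2/(A1 + A2).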